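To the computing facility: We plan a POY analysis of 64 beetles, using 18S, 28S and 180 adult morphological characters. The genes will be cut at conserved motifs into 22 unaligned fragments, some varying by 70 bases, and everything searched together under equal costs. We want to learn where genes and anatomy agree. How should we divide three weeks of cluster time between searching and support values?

Before booking, consider that your alignment will be chosen by a score that includes the evidence you want to compare it with. Whatever is adjustable in a joint fit tends to accommodate whatever is fixed. Here nucleotides can slide to suit the anatomical tree, even under equal costs, so you could spend three weeks measuring support for agreement that the search created.

Please start the booking after aligning the genes to secondary-structure templates. Load confidently aligned regions as prealigned, retaining gaps as a fifth state, and leave only ambiguous regions unaligned, each in its own fragment. Keep insertions in different helices apart. Then add morphology at weight one.

Time a pilot before dividing the allocation, since constrained searches may be considerably faster. Schedule the combined search first, followed by fixed sites alone, all molecular data alone, morphology alone and an unconstrained combined run. These comparisons should reveal any strong molecular clade that disappears when the alignment is freed. Give the remaining time to Bremer support on the constrained tree.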